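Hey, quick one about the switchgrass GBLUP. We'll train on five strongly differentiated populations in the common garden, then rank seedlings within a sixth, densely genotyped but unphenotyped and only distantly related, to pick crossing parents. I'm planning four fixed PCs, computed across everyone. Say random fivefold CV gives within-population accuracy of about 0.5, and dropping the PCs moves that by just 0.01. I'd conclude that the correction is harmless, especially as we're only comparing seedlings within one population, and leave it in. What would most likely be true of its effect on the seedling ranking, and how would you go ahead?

If the PCs only added a constant to every seedling, you'd be right that their direct contribution couldn't change the ranking. But seedlings have individual scores, so it depends on how widely those vary and how well the slopes are estimated.

In training, four PCs can more or less encode the differences among five population means. The relationship matrix can capture those too, and random folds always leave relatives from each population in training. I'd therefore expect a change as small as 0.01 whether or not the correction transfers safely. Those means also partly reflect what the plants do to each other, since vigorous switchgrass increasingly shades its neighbours as stands mature. That would affect both models, though, so it doesn't decide between them.

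Now add the sixth population to the PCA. Six distinct groups need about five axes, and a distant group is likely to claim much of one of your four. If the seedlings are numerous, their family structure could shape an axis too. Some combination of PCs may then vary very little among phenotyped plants but appreciably among seedlings. Its slope is poorly estimated and, being fixed, gets no shrinkage. Applied to the seedlings, it can inject noise comparable to their heavily shrunken genomic differences. Your CV never tests that extrapolation.

So I think the PCs are more likely to worsen the ranking than improve it, possibly substantially, although the size is uncertain and not every study finds such a loss. I'd also expect accuracy well below 0.5 in either model, given the distant relationship.

I'd drop the joint fixed PCs and rank on ordinary GBLUP breeding values. Before choosing parents, compare both models by leaving out each whole population's phenotypes in turn, keeping its genotypes in the PCA and scoring accuracy within it. If even plain GBLUP transfers poorly, phenotype some of the sixth population before committing to crosses.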